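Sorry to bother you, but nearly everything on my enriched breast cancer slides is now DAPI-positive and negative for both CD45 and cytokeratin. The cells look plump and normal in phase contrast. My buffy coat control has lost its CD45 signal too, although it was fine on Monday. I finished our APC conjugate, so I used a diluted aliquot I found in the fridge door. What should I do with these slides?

Keep the slides, because you can probably restain them. The diluted CD45-APC has most likely deteriorated, given that your buffy coat failed too. Most cells after enrichment are leukocytes, so losing CD45 makes nearly everything look double negative.

- Store the slides dark at 4 °C, keep unmounted ones in PBS, and don't score them yet.
- Stain spare buffy coat with fresh or borrowed CD45-APC alongside the suspect aliquot. If only the fresh one works, discard the aliquot.
- If both fail, image Monday's slide. No signal there points to the far-red channel or its settings, while a good signal points to this run's fixative or buffers, which you should remake.
- Once the control works, soak the coverslip off your least precious slide in PBS, wash, block and restain at your usual dilution for about an hour at room temperature. Check it before doing the rest.

Include a cytokeratin-positive control such as MCF-7, since buffy coat cannot tell you whether that stain worked. Photograph any tumor cell candidates and save their coordinates before lifting coverslips, as some cells may detach.

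If restaining is weak, try a different CD45 clone, because the old antibody may still occupy its epitope. If the mountant has set hard, use spare slides first, or soak longer without prying.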